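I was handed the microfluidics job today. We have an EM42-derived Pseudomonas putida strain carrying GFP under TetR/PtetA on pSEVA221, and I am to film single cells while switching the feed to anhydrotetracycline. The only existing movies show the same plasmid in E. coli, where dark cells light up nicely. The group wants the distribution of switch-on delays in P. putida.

I need an off state before I can measure a delay. Despite low copy number, this cassette may be nearly fully on in this host, so I expect about 1-fold induction. Normalizing to the first frame would conceal that brightness. I'll first image induced, uninduced and empty-vector cells of both species at zero, one and two hours, then calculate (induced − empty)/(uninduced − empty) from median intensities. The evidence is slim, and some same-named cassettes work for other labs, so ours needs its own test. If it's equally bright either way, I'll change regulators.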